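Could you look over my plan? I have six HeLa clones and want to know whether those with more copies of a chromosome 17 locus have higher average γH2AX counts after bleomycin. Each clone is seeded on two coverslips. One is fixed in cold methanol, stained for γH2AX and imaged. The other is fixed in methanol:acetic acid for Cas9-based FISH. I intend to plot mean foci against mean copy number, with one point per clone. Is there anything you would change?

Your preparation is fine as it stands. The concern with these two assays arises when they share a coverslip, because methanol:acetic acid removes histones before antibodies can find them. You would then finish primary and secondary staining on methanol-fixed cells before adding acid, which tends to keep the counts without crosslinking, at some cost to contrast and colocalization. Reports on that are mixed, so you would verify it against methanol alone.

Your γH2AX coverslip never meets the acid, however, and a comparison of clone averages does not need both signals in one nucleus. Go ahead as follows.

1. Seed the clones at matched density and treat them together, with an untreated control for each.
2. Fix and label each coverslip as you described.
3. Image at constant settings and score blind, beginning with about 50 nuclei per condition.
4. Repeat on three separate days and plot the clone means with their uncertainty.

Check that cell-cycle profiles are similar, since replication affects both readouts. With six clones, treat any trend as suggestive.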